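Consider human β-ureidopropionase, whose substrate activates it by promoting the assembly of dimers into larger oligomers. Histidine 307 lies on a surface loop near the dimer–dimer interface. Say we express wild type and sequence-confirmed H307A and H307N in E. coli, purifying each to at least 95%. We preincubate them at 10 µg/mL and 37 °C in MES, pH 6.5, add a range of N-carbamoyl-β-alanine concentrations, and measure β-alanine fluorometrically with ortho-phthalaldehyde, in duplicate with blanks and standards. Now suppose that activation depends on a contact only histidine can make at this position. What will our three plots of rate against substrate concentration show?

The shape of the plots depends on what an unactivated dimer can do. In this enzyme, the loops that form contacts between dimers also help complete the active site, and assembly holds them in a working conformation. Losing activation should therefore remove most or all activity, rather than leave a fully active enzyme that merely lacks cooperativity. Alanine removes the imidazole, and although asparagine can mimic some of its hydrogen bonds, it cannot supply a contact that only histidine makes.

One concern is that the substitutions could damage the overall fold and lower activity for an unrelated reason. That would require much of each protein to be misfolded or to unfold during preincubation at 37 °C, which is unlikely for two modest substitutions on a surface loop. It would also leave the predicted low rates unchanged. It matters when arguing backwards from rates to mechanism, where a melting curve and size exclusion with substrate would distinguish folded dimers from damaged protein.

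Another concern is whether wild type will visibly show its activation. At 10 µg/mL, roughly 0.2 µM subunits, dilution favours dissociation, but both substrate and mildly acidic pH favour assembly. Wild type should therefore be active, although any sigmoidal foot may be slight if assembly is already well advanced at the lowest substrate concentrations. This affects the curve's shape much more than its separation from the mutants.

The wild-type plot should rise with substrate to a clear plateau, looking nearly hyperbolic or mildly sigmoidal. H307A and H307N should both give nearly flat plots at or close to the blank, with no appreciable rescue by asparagine or by substrate concentrations that saturate wild type.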